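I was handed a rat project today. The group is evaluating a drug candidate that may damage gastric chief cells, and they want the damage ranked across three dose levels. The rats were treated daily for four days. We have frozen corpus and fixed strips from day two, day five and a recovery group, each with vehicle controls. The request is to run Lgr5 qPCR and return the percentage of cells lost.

To turn that signal into a cell count, I would need expression per cell to hold steady. I can't assume that for a Wnt target. In Lgr5-DTR mouse corpus, three daily toxin doses can remove almost all chief cells without lowering Lgr5, apparently because surviving gland and isthmus cells make more. Switching to in situ hybridization wouldn't rescue me.

Still, that evidence is slim, labs have had mixed results, and Lgr5 can fall after other injuries. I have to test it in these rats.

I'll stain the strips for an independent chief cell protein, using intrinsic factor once I've verified its pattern in our controls. At each time point, I'll count positive cells per full-length gland in matched regions and calculate loss as 1 − (treated count ÷ vehicle mean). Histology will tell me whether the cells are actually gone.

Then I'll plot Lgr5 against those counts over time. If they track, qPCR is usable here. If cells disappear while Lgr5 holds, I'll rank the doses by counts.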